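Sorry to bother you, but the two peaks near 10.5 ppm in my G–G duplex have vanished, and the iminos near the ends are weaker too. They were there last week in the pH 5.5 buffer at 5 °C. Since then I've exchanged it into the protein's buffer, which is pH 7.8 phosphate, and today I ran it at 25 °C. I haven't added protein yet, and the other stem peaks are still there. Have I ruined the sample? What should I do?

Your sample is almost certainly fine. Higher pH and temperature both speed imino exchange with water, and phosphate catalyses it, so mismatch and terminal iminos disappear first while the protected stem survives. G–G usually forms a Hoogsteen pair whose guanines swap between syn and anti, exposing each imino in turn, so both peaks can vanish while the bases still pair.

Cool the same tube to 5 °C and rerun it, ideally with a jump-return sequence and without presaturation. The peaks may only partly recover at pH 7.8. If they stay missing, return an aliquot to the old buffer at 5 °C. Only if that fails, or new sharp peaks appear, would I check for degradation on a denaturing gel.

For binding, try pH 6 to 6.5 with about 10 mM phosphate, if the protein tolerates it, and record a fresh free-duplex reference. Otherwise, follow the aromatic protons or H5–H6 TOCSY peaks, which survive at pH 7.8.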